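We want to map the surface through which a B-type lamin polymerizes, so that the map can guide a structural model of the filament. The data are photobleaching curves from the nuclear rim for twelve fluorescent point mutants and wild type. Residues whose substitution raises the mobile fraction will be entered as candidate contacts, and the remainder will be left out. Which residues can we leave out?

Suppose assembly immobilizes a fraction p of molecules, and the farnesyl anchor holds a fraction a of the remainder. In this simplified model, the mobile fraction is M = (1 − p)(1 − a). As a approaches one, M approaches zero regardless of p, and the rim stays bright. Setting a to zero gives M = 1 − p, exposing assembly.

Therefore, before excluding residues, measure wild type and all twelve mutants with both intact and cysteine-to-serine CaaX motifs, comparing within each background and compartment. Masking is sparsely documented, and these pairs test for it.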